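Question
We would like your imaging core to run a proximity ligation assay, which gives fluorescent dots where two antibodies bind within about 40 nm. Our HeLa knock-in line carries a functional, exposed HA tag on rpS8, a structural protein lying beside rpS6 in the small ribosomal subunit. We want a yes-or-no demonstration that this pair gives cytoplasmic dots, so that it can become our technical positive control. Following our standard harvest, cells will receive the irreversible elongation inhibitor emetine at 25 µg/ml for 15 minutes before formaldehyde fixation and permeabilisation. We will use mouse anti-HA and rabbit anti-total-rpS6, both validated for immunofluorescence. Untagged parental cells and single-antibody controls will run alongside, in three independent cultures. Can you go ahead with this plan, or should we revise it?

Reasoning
Your plan depends on two accessible epitopes sitting close together in fixed cytoplasm, so I checked whether anything in this preparation would remove that condition.

Emetine is the obvious place to look, since a translation inhibitor can change what a ribosome assay sees. It would matter if your signal depended on nascent chains being released, or on a factor that binds only during active elongation. Your targets are both structural parts of the same small subunit, however, and they remain neighbours whether it is free, translating or stalled. Fifteen minutes without protein synthesis will not appreciably deplete ribosomes, which last for days. Emetine can alter signalling and thus rpS6 phosphorylation, but you are using an antibody against the total protein.

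Next comes access, because proximity ligation needs room for two primary antibodies and their probes. Adjacent epitopes could in principle compete. Yet the tag is exposed and functional, both antibodies work in immunofluorescence, and the assay's reach is larger than the small subunit itself. With millions of ribosomes per cell, even a very small productive fraction should give plenty of dots. The mouse and rabbit hosts also suit the standard probes.

That abundance raises the opposite possibility, namely that dots merge or arise between neighbouring ribosomes. This would undermine a count of complexes or a claim of direct contact, but you are making neither. For a technical positive control, ligation between adjacent ribosomes still shows that the chemistry works. Some nucleolar signal from assembling subunits would likewise leave your cytoplasmic answer unchanged.

The remaining way to get a misleading yes is nonspecific antibody or probe binding. Your untagged parental cells test exactly that with both antibodies present, the single-antibody samples test probe background, and three cultures will show whether the result repeats.

None of these concerns justifies a revision, so we can go ahead as written, including your standard emetine harvest. I am confident that the knock-in cells will show abundant cytoplasmic dots well above the controls, and that outcome would qualify the pair as your positive control.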